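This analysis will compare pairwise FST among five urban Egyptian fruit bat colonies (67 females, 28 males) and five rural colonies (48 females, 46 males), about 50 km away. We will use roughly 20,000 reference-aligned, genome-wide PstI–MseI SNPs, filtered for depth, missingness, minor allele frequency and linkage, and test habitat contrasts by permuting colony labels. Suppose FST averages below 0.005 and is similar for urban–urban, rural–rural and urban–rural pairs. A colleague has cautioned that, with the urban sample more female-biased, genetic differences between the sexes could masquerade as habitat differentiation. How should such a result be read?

Let's put a size on the colleague's concern. Our urban sample is about 71% female and the rural one 51%, a gap of roughly 20 percentage points. Autosomal allele frequencies are essentially the same in both sexes, and those loci make up most of our panel. Ordinary X-linked loci also have similar frequencies in both, although calling males as diploid adds a little sampling noise.

The worst case is a Y sequence mapping onto the X, making every male look heterozygous and every female homozygous. The apparent allele frequency would then be about 0.15 in the urban sample and 0.24 in the rural one, giving an FST of roughly 0.02 to 0.03 at that locus. Even if a generous 1% of our SNPs behaved this way, they would add only about 0.0003 overall.

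We should also look at the direction. This artefact would raise urban–rural FST above the within-habitat values, and we see no such excess to explain. Sex-biased dispersal could make a female-rich sample somewhat more structured, but our urban–urban pairs are not elevated either.

We should therefore read the result as very weak differentiation among colonies, with no detectable genome-wide association with habitat. That fits substantial gene flow in a bat capable of flying 50 km, and the sex imbalance does not undermine it. An autosome-only rerun should barely change the numbers. We would stop short of excluding very recent separation or selection at a few loci, since neither need move the genome-wide average.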